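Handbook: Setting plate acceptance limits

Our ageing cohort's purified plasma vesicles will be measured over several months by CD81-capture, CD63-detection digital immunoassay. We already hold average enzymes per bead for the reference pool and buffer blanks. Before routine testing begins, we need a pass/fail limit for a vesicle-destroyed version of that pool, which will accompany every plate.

1. Prepare this control by cooled sonication alone, for about 20 minutes. Tween-20 at up to 15% can more than double the signal, probably through fragments retaining both markers, making any resulting limit meaningless.
2. Verify the duration locally, since supporting data are sparse. Among 0, 5, 10, 20 and 30 minutes, select the earliest that levels off near blank.
3. Compute (control − blank)/(intact pool − blank) at equal input, so that background is excluded.
4. Set the limit from this ratio's spread across independent preparations, so that it reflects routine variation.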